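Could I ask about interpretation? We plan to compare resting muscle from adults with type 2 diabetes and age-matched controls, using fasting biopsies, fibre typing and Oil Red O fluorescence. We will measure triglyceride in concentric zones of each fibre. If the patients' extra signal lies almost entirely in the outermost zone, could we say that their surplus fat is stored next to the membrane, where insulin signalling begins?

You would be reading the position of a signal as the position of a substance. That works when detection is even across the specimen. When it favours one zone, a change that occurs everywhere can appear to be confined there. A control group does not cancel this, because a difference that goes undetected in both groups' images never enters the subtraction.

In your fibres, Oil Red O's background could hide additional central droplets, and some outer signal might come from membrane lipids. A general surplus could then look like a deposit beside the insulin receptors, and you might build a mechanism on it.

In lean men, Oil Red O assigns more lipid to the periphery than BODIPY 493/503 does, and can miss central changes that BODIPY picks up. Its effect on a diabetes comparison is uncertain, and your peripheral excess could be real, but this dye alone cannot establish it. Stain neighbouring fixed sections with BODIPY for 20 minutes in darkness, placing patients and controls together on slides. Image within about a day, use uniform thresholds, and test the group-by-region interaction with both 2 and 5 µm outer bands. A true peripheral surplus should persist. For a claim about proximity to the membrane, I would also seek confirmation by electron microscopy.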